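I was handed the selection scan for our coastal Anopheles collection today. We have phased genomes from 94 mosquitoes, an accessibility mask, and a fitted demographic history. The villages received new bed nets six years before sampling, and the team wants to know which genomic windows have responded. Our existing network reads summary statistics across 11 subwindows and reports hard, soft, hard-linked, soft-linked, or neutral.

After six years, favored alleles may still be spreading, yet our network knows only completed sweeps. It would mostly call partial hard sweeps linked, rarely soft, even when perfectly centered, probably because they resemble a finished sweep's flanks.

I'll retrain with nine classes, adding partial hard, partial soft, and their linked counterparts, using 2,000 simulations each under our demography and partial-sweep final frequencies of 0.20 to 0.99. That should recover most partial hard sweeps while barely affecting the original classes. Evidence is mixed, so I'll compare both networks' held-out confusion matrices.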